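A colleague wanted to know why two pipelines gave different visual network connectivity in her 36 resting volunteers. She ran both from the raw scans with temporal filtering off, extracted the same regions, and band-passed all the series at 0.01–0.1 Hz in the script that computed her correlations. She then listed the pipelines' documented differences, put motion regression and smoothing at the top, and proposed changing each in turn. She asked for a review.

Her plan is sound. Ranking documented differences misleads when outputs prepared elsewhere carry a filtering label for a step that never ran, leaving pipeline confounded with filtering. Here she started from raw scans and applied one filter to both outputs herself, so filtering is already matched and there are no supplied variants to audit.

She should go ahead by giving both pipelines the same motion regressors and measuring how each volunteer's gap in z = arctanh(r) changes. She can then restore the original settings and repeat the exercise for smoothing.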